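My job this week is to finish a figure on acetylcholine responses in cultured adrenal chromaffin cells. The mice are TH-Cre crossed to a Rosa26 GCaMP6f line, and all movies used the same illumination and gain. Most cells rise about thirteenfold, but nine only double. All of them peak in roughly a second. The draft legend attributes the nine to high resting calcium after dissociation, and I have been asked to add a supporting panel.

That legend makes a prediction I can test. High resting calcium should make these nine cells bright before stimulation. If they are barely visible instead, weak expression is the better suspect, because TH-Cre can label unevenly even with this reporter. Normalizing would not rescue them. With GCaMP providing a twelfth of F0 and autofluorescence the rest, a thirteenfold rise would appear as 1 + 12/12, or 2.

My panel will therefore show peak F/F0 versus resting fluorescence, with background removed. The rise times already agree, but I still need half-widths, noise and bleaching. If the nine are faint and kinetically normal, I will group by brightness, give each group its own numbers, and write "low basal GCaMP fluorescence, consistent with lower expression." I will not average across groups.

Brightness is only a proxy, and the autofluorescence idea has not been tested. I should request GFP and tyrosine hydroxylase immunostaining and a reporter-negative dish. I will also raise Sox10-Cre before our next cross, since it tends to label these cells more uniformly.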